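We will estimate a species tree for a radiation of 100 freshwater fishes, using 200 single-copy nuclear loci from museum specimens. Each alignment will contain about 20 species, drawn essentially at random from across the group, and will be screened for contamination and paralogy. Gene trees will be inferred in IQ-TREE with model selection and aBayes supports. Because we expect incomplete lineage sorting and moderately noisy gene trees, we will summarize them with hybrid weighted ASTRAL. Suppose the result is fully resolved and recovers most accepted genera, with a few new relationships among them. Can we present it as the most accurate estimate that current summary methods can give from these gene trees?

I need to separate a reasonable estimate from the most accurate one available. Hybrid weighted ASTRAL suits incomplete lineage sorting, and its use of support and branch length addresses gene tree noise. The aBayes values are suitable weights, and screening deals with contamination and paralogy. Random missingness also spares me the worry that particular clades are systematically absent.

What the method actually scores, though, is agreement with the quartets present in the gene trees. With 20 of 100 species per locus, each species appears about 40 times, each pair about eight times, and each quartet only about 0.25 times. Roughly 78% of possible quartets are therefore never observed, and most of the rest appear once. Deep branches can draw on many quartets, but a short branch among small clades may depend on very few loci. Consistency with unlimited genes tells me little about accuracy with these 200, and such incomplete trees also make it harder to build a good set of candidate topologies.

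Would a poorer estimate look any different? The program returns a resolved tree even when the evidence barely favours one arrangement. Accepted genera probably sit on longer branches that almost any method would recover. A few new relationships among them are just what either real discovery or sparse sampling would produce, so the result cannot rank the methods.

There are also credible competitors. Asteroid was designed for heavy missing data, and weighted TREE-QMC combines similar quartet weights with a normalization that, as I recall, copes better with missing taxa. I cannot be sure either wins here, but the claim requires that neither does.

I would not call this the most accurate estimate, because there is a substantial risk that another summary does better at 80% missingness. I would run those two on the same gene trees and present any new relationship that changes between methods as unresolved.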